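A maize geneticist would naturally assume that a mutation restoring pollen fertility must occur in every fertile descendant. I read that this can eliminate the correct gene. New restorers arise elsewhere in the genome, and each cross selects them because only restored pollen works.

My other reading concerned tracking Listeria innocua through food factories by cutting its DNA with two enzymes. Some clones give no pattern with one enzyme, possibly because of methylation. Requiring both patterns can discard long-term residents. What connects these, I think, is an unconditional demand that some true cases cannot meet, so the survivors look misleadingly uniform.

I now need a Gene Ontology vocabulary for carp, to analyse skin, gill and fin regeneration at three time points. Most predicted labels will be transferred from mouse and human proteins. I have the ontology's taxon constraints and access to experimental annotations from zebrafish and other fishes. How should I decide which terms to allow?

I could demand that every term descend only from terms permitted in fish. But a fish process under a heading defined around mammals would then go the way of the uncut Listeria clone, and regeneration would appear to involve fewer processes than it does. The maize remedy of tolerating a few exceptions won't transfer directly, because one bad ancestor removes a whole branch. I need to inspect the exceptions themselves.

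Deleting constrained branches is known to cost plants real functions, such as epidermal cell fate specification. For fish I must check, by listing the experimental annotations that deletion would cost. I will seed the allowed set with experimental terms across ray-finned fishes, add terms exclusive to them, and climb to all ancestors. Each conflict will get its own decision. Predictions left outside will become their most specific allowed ancestors, recorded as hypotheses.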